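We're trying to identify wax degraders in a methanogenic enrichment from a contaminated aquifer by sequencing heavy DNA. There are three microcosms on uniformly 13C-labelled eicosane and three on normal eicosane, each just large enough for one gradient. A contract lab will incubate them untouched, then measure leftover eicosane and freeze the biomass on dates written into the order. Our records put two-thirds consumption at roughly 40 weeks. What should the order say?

Order the labelled microcosms stopped singly at weeks 42, 56 and 68, and the normal ones at weeks 36, 40 and 46. That is your usual time multiplied by 1.05, 1.4 and 1.7 for the label, and by 0.9, 1 and 1.15 for the controls. Include an option to extend to week 80.

When the chemistry comes back, calculate the fraction consumed as 1 − (eicosane remaining / eicosane added). Choose labelled and normal microcosms with similar fractions, even if they are months apart in age. Your candidates are the organisms overrepresented in the labelled member's heavy DNA. An exhausted microcosm is weaker evidence, since label passes to cross-feeders.

A blanket stop at week 40 would give you triplicates, but possibly of almost unlabelled DNA. Methanogenic communities can need around half as long again on a fully 13C-substituted long alkane, and records from normal substrate cannot warn you of that.

Nobody knows why, and extending this from hexadecane to eicosane is a precaution. Your week 42 result will indicate whether your enrichment lags at all.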